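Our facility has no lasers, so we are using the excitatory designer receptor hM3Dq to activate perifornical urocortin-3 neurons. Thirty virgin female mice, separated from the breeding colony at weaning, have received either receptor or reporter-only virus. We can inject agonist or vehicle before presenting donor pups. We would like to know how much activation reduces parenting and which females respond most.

Model each observation as starting tendency plus learning minus suppression. A vehicle-first design works only if the vehicle session leaves later suppression intact. In virgins, however, one unstimulated first encounter can establish parenting that activation of these cells no longer overrides. A crossover risks this in half the mice. The design follows from that dependence.

1. Activation must accompany the first encounter. Habituate to handling and injections without pups, and skip retrieval screening.

2. An unstimulated reference is still needed, so run agonist, vehicle, agonist, at fixed intervals long enough for clearance. Reporter controls receive identical injections.

3. Learning grows with exposure, so cap home-cage tests at five minutes from first snout contact. Place two pups aged one to four days opposite the nest, remove them promptly afterwards, and stop at any bite.

4. Record pups retrieved, latency, nest time with pups and investigation bout length. Retain non-retrievers as censored latencies.

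5. Controls should improve while receptor females worsen in session three, so test the group-by-session interaction. Session one may show little.

6. Subtracting sessions removes starting tendency: d = vehicle − second agonist. Controls estimate the remaining practice term, giving z = (d − mean control d) / s, with s the pooled within-group standard deviation of d. Average z for fraction retrieved and fraction of time in the nest with pups. Higher values mean greater suppression.

7. Check the assumptions. Controls should improve, and locomotion, expression and targeting should not explain scores. Compare groups on vehicle day, since carryover shrinks d. Treat this unvalidated score as a trait only if it varies more than in controls and agrees with latency changes.

Acute and cumulative effects remain inseparable. The order evidence is limited and comes from optogenetics, so pilot both orders with your agonist if animals allow.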